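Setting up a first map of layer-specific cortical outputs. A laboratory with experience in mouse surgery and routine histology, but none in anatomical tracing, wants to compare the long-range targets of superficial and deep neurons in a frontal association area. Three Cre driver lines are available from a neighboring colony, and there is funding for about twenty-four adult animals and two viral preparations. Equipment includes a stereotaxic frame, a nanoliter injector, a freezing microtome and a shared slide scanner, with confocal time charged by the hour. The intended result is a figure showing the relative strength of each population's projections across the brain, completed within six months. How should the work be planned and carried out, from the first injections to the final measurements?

I would inject one Cre-dependent anterograde AAV at the same site in all three lines and compare each target's share of the labeled axon.

1. Choose lines covering distinct classes, ideally Sepw1 or Cux2 for layer 2/3, Rbp4 for layer 5, and Syt6 or Foxp2 for layer 6. Check frontal expression in the Allen connectivity atlas, since drivers vary by area. In medial prefrontal cortex, Rbp4 includes some layer 2/3 cells and Foxp2 some layer 5. Ntsr1 there may label mainly the expected layer 6 corticothalamic cells, or instead layer 5a cells projecting to accumbens. This differs between labs for unknown reasons, so if offered Ntsr1, confirm the founder line and image both accumbens and thalamus in your pilots.

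2. Buy AAV-FLEX-EGFP and a Cre-dependent synaptophysin fused to a red fluorophore, in the same serotype, and coinject them to distinguish terminals from passing fibers. AAV5 or AAV8 at a few times 10^12 genomes per ml is a reasonable start.

3. Spend the first two months on six pilot mice, two per line, after practicing with dye. Inject 50 to 100 nl unilaterally at about 30 nl per minute, wait ten minutes before withdrawing, and allow three to four weeks for expression. Confirm each line's layers by counterstaining for calbindin (2/3), Ctip2 (5b and 6) and FoxP2 (6).

4. In month three, inject five mice per line, balancing sexes, plus two Cre-negative controls to reveal leak. Keep one spare, and hold survival time constant.

5. In month four, perfuse, cryoprotect in 30% sucrose and cut the whole brain at 50 micrometers. Stain every fourth section for GFP with DAPI, and store the rest. Notch one hemisphere to preserve orientation.

6. Scan at fixed settings, adding a short exposure of the injection site for counting cell bodies. Exclude misplaced injections by criteria set beforehand.

7. Use the last two months to register sections with ABBA or QuickNII and VisuAlign, and segment axons in QuPath or ilastik. Divide each region's labeled area by the total outside the injection site and fiber tracts, which compensates for injection size. Report density too, because large regions dominate shares.

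Save the confocal for confirming boutons in key targets, especially striatum, where passing bundles inflate the signal. The final figure should show injection sites, a heat map by region and line, and individual mice for the main targets.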